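Detection methods are usually proved on clean materials, but real samples contain substances that can weaken the response. Loading more then increases the interference too.

Mass spectrometry of peptides from immune HLA molecules offers one example. Routine desalting can let polymers and detergents through, and these probably hinder the peptides from forming ions. Peptides that reach the instrument may consequently never be identified.

Rapid Nanopore sequencing offers another, on thin evidence. A particular DNA elution buffer is reported to inhibit library preparation, perhaps because of its preservative. The recommended response is to limit the extract volume, even if that means supplying less DNA.

**Worked case**

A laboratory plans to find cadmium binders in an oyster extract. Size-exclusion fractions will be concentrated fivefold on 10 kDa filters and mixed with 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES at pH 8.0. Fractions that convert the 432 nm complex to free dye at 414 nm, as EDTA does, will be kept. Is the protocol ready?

Concentrated material is entering a test validated in buffer, so any suppressor it contains will act on the unknowns alone. The equivalent of the polymers or the elution buffer is the protein in each fraction. Proteins bind metal-free TPPS, probably through its sulfonate groups, and shift its absorbance to longer wavelengths. Released dye then resembles the starting complex, and fractions with real binders may be thrown away. Concentrating them is likely to make this worse.

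The remedy differs from those for carried-over contaminants, since removing or limiting protein also sacrifices the target. Add 0.1% SDS to the reagent after the 432 nm band forms, to suppress the dye–protein interaction. Using the richest fraction, check that cadmium-free TPPS stays at 414 nm in SDS, and that EDTA produces that peak in the complete mixture. Treat any negative obtained without detergent as inconclusive, and repeat it with SDS.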